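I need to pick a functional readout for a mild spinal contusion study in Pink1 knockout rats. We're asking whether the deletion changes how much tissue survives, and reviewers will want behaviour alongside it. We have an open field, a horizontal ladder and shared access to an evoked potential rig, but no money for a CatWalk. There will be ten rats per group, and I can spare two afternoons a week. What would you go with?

I'd make the horizontal ladder your primary behavioural readout, with BBB in the open field as the secondary. After a mild contusion, BBB often plateaus near the top of the scale, while irregularly spaced rungs still expose placement errors.

Train for three to five sessions, then record a baseline. That matters because Pink1 knockouts can develop motor deficits of their own, including hindlimb problems, over the first several months. Use young, age-matched animals, ideally littermates, and add shams if you can.

Spend one afternoon a week on BBB, including the subscore, with two blinded raters, and the other on the ladder, starting once rats take consistent weight-supported steps, usually by week two. Continue to week six, and fit in a BBB on day one or two to check injury consistency. Space the rungs 1 to 3 cm apart, change the pattern each session, and film three to five crossings from slightly below. Report hindlimb errors per step, adjusted for baseline, and allow time for video scoring, which takes longer than testing.

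Ten per group will only detect a large effect, about 1.3 standard deviations, so keep spared tissue as the main endpoint. I'd use the evoked potential rig for one terminal session only if you need evidence of conduction and have an experienced operator, since anaesthetic depth strongly affects motor responses.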